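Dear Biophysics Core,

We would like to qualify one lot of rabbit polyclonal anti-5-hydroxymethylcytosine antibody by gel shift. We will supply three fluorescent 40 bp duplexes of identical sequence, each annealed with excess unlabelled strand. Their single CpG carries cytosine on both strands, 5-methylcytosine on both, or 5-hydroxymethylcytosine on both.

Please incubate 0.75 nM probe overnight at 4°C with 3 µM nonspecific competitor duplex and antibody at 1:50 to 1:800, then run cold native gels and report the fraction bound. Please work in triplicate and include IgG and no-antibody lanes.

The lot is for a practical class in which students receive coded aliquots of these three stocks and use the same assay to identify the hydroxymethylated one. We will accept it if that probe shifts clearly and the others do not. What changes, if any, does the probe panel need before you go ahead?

The excess unlabelled strand is the part of your stocks I considered most closely. Antibodies against modified bases often prefer single-stranded DNA, where the base is exposed, so leftover fluorescent single strand could give a shift that was mistaken for duplex binding. Your annealing ratio should drive essentially all the label into duplex, and a 40 bp duplex should stay paired overnight at 4°C in ordinary binding buffer.

The spare strand remains in the tube, however, and in the hydroxymethylated stock it is an invisible competitor. With 0.75 nM probe and an ordinary excess, I would expect it to occupy little of the antibody at 1:50, though it might weaken the shift at the dilute end. Your titration will show where the signal is usable, and the students' aliquots will contain the same proportion of spare strand.

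Antibody could also be taken up by the competitor duplex, but that should mainly remove the general DNA binders you want out of the way. Some complexes might fall apart during the run or remain in the wells. Cold gels limit the first problem, while the IgG and no-antibody lanes will reveal material that sticks regardless of recognition. If these losses leave no clear shift, the lot would be unsuitable for your class, so rejecting it would be correct.

I also wondered about adding probes modified on one strand, other flanking sequences, or formylcytosine and carboxylcytosine. Those would matter if you meant to interpret signals from genomic DNA. Your students will meet only these three stocks in this same assay, so no result from an extra probe could change your decision. Even recognition that depended partly on this particular sequence would still lead them to the right tube.

I am confident that the panel needs no changes, and we can go ahead as you have specified.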